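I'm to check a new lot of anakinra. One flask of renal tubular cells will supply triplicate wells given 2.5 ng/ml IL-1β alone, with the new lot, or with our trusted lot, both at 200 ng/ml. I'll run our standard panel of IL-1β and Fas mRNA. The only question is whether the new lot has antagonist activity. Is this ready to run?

Unresponsive cells might make a good lot look dead, but the trusted lot on the same plate would expose that.

What catches my eye is a strong stimulus paired with a very sensitive readout. A response that tops out early can stay put after most of its input has gone. Fas is nearly maximal at about a seventieth of this challenge, which is probably why it can remain fully induced while IL-1β mRNA drops tenfold. If I were asking whether Fas induction depends on IL-1, I'd need to establish blockade on Fas itself.

But I'm asking only whether the vial works. IL-1β mRNA does fall with active anakinra at these doses, and a flat Fas result couldn't cancel that evidence. I'll run the plate as written and call the lot active if it lowers IL-1β mRNA as the trusted one does.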